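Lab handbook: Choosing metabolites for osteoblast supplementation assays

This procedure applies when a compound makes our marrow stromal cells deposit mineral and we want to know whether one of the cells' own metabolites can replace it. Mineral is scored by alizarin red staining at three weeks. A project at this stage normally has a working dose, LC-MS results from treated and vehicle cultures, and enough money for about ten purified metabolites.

1. Obtain a comparator that shares the compound's target or structure, and confirm that it causes no extra mineralization. This matters most, because even very large drug responses can be unrelated to mineral. Check that it reaches its target, or the comparison will mislead you.

2. Profile cells and medium from baseline, vehicle, compound and comparator groups together. Use a pilot expression time course to sample before the phenotype develops, so that you avoid measuring its consequences. Six replicates at 24 hours is a reasonable start. Older data without a comparator need a small targeted follow-up before any purchase.

3. Remove medium ingredients and changes shared with vehicle. Retain significant decreases alongside increases. Cellular abundance reflects synthesis plus uptake, minus consumption and export, so a secreted signal can drop in the extract.

4. Run ANOVA and Tukey's test on vehicle, compound and comparator. The top tier contains metabolites for which the compound differs from both controls while the comparator resembles vehicle. Other compound–comparator differences come second, and shared responses come last regardless of size.

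5. Integrate every candidate in the raw medium data by mass and retention time, with no intensity threshold, because diluted metabolites can escape peak picking. Promote any that rise, even if they fall in cells. An undetectable candidate stays eligible.

6. Test the exact top molecules across doses, scoring mineral and viability. Close relatives can differ in activity, so use class representatives only for lower tiers.

7. Compare hits with structural neighbors and breakdown products. To separate production from depletion, measure the biosynthetic enzyme and trace labeled precursors. Label each building block, since a large endogenous pool can swamp one label. Exclude leakage from damaged cells before reporting secretion.

The evidence for this ranking is narrow. Many decreases may reflect consumption or reduced synthesis, which is why steps 6 and 7 are required.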